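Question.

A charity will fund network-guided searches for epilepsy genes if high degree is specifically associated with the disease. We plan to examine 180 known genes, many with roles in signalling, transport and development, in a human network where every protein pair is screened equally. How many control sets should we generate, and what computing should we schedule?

Model answer. Famous genes often gain partners through extra attention, but equal screening answers that worry here.

What remains is that the groups differ in a second property that raises the score. Whichever group has more of it gains an advantage, however many replicates are run. In brain imaging, a smoothing method confined by anatomy can outscore its rival simply by smoothing less, and anatomy takes the credit. Here, genes with several functions tend to have more partners, so uniform controls would probably exaggerate the disease association and could misdirect the funding.

Disease genes concentrate in functions with their own connectivity, even under systematic screening. Schedule 1,000 independent non-disease sets matched on several dozen broad process terms. Each requires a search, since every gene carries several labels: draw 180 annotated genes, then keep only swaps that lower the summed squared mismatch in term counts. About 10,000 proposals per set usually suffice, but budget for 100,000 and confirm a plateau. Add unmatched sets from the same pool, and report both comparisons.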